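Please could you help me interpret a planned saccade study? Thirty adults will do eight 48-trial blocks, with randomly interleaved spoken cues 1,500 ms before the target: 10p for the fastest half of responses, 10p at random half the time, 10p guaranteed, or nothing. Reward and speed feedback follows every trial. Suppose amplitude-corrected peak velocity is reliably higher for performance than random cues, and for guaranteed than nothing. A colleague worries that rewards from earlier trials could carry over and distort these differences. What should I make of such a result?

My first thought is that the colleague's mechanism is reasonable, since a recent reward can alter the vigor of the next movement. To create these differences, though, reward history would have to differ systematically between the cues being compared. With random interleaving, each cue follows essentially the same mixture of wins and losses, so carry-over adds noise and shifts the common baseline without favouring a condition.

I can see a small exception if each block contains exactly twelve trials of each type. A cue then follows itself with a probability of 11 in 47, against 12 in 47 for each alternative. That imbalance is about two percentage points, so the previous reward would need an effect roughly fifty times the observed difference to explain it. That is implausible. History might also change how strongly someone responds to a cue, but the contrast would still be a real cue effect averaged over histories.

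I also wonder whether the comparisons isolate what they should. Performance and random cues both pay about half the time, so expected money is matched while dependence on speed differs. The realised performance payout could drift from 50%, but it would need to drift substantially to act as a much richer offer, which is unlikely if the criterion tracks each person's responses. Guaranteed and nothing cues differ in value while neither depends on speed. Amplitude correction already deals with larger saccades being faster, and the current trial's feedback arrives after the movement.

I would take the result at face value: making reward depend on performance increases vigor, and expecting a reward increases it even when speed earns nothing extra. Carry-over is not a credible explanation for either difference. Adding previous-trial reward to the model would be an easy way to reassure your colleague, and I would expect both effects to remain essentially unchanged.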